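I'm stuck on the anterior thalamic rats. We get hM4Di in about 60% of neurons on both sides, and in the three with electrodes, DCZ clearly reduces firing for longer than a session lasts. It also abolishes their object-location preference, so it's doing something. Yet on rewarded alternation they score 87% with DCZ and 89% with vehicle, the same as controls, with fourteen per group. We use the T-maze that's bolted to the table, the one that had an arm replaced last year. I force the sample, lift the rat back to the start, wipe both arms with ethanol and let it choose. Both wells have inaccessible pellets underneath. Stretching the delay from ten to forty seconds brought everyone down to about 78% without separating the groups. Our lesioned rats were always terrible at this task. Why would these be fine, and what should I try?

Most likely, partial inhibition leaves enough function for a task with several solutions. Lesions remove far more and also disrupt retrosplenial function. Your rats can alternate by room cues, direction, or the look or feel of that replacement arm, and neither wiping nor longer delays remove those.

Make arm cues unreliable with a rotatable cross maze, blocked to form a T. Between sample and choice, turn it unpredictably by 90° or 180°, either way. Start from the same room position and reward the unvisited room location. Give at least four drug-free rotation sessions, checking that controls stay well above chance.

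Then test standard and rotated versions at matched delays under DCZ and vehicle in both groups. A larger hM4Di-specific deficit with rotation would support this explanation, though rotation may also simply be harder. Failing that, run sample and choice in two mazes side by side, which removes local cues but also makes place less helpful.

If they still cope, try opposite starts, rewarding the unvisited place, or a radial maze. Also map expression by nucleus, since sparing one could sustain alternation.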